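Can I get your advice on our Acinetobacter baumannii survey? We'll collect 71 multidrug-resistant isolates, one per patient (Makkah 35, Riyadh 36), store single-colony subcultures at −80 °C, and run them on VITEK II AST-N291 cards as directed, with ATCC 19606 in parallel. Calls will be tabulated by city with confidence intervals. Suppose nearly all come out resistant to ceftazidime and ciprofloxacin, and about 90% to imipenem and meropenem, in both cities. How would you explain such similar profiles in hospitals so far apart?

I first wonder whether the instrument could manufacture the similarity. Ninety percent means about 32 resistant isolates per city, with each miscall shifting the figure by three points. An error rate of a few percent changes one or two calls, whereas hiding a 20-point difference takes about seven. Carbapenemase-producing A. baumannii usually has MICs well above the breakpoint, so that much error is unlikely for these drugs.

Next I consider how much room the measurement has to show differences. These isolates were selected for multidrug resistance, so the percentages are already near their ceiling, and unrelated strains can give identical profiles. Each carbapenem estimate also has an interval of roughly 76 to 97%. That leaves high resistance secure, although modest differences could be missed and the figures apply only to multidrug-resistant isolates.

Distance seems a weak barrier when I compare timescales. Patients travel between these cities in hours, while colonisation and survival on dry surfaces last weeks to months.

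I would therefore accept the similarity as real. My likeliest explanation is that both cities harbour successful hospital lineages, especially global clone 2, maintained by similar antibiotic use and plausibly connected by referrals and travel. OXA-23-type carbapenemases, overexpressed ADC cephalosporinase and gyrA/parC mutations would typically account for the pattern. Different lineages can reach the same profile, however, so I would want genome sequencing and patient movement histories before claiming shared strains or transmission between the hospitals.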